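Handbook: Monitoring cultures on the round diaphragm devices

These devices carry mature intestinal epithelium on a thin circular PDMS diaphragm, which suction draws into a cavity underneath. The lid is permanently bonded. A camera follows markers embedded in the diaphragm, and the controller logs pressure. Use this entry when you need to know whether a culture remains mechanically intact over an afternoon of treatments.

1. Confirm that steady strain is proportional to pressure, because the fit assumes linearity. Do not grade cultures by deflection. Tissue too soft to alter it can still slow the diaphragm's return considerably.
2. Hold about 10% strain until steady, then vent abruptly. Slow venting hides the tissue's damping.
3. Record at least ten frames per second for five seconds or longer. Keep the markers focused, since they move vertically.
4. Convert marker spacing to strain, skip any instantaneous jump, and fit ε(t) = ε_rest + A·exp(−t/τ). Inspect the residuals to see whether one retardation time, τ, suffices.
5. Follow an untreated device throughout, so that drift is not mistaken for injury.
6. Trypsinize for about an hour, verify cell removal, and remeasure without changing the tubing. This essential baseline captures both PDMS response and pneumatic lag.
7. Report τ against that baseline, since a decline toward it suggests damage. Cross-check with junction imaging.

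Experience elsewhere is mixed, and each design needs calibration. Before adopting this readout, verify that the difference between seeded and stripped diaphragms exceeds the variation among releases and devices.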